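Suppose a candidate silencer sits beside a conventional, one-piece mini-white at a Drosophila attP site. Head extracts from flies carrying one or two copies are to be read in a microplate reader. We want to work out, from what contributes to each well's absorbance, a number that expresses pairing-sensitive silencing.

A second copy of mini-white need not simply double eye pigment. With a split version at several intergenic sites, the empty reporter gives homozygotes several times to about ten times the heterozygous amount. How far this extends to one-piece reporters isn't established, so measure your own empty vector at the same site, matching age and sex.

After background subtraction, call its heterozygous reading E and its homozygous reading gE. Let the fragment leave a fraction a of the pigment in heterozygotes and b in homozygotes. Its readings are aE and bgE, whose ratio is a/(bg). Dividing by the control's heterozygote/homozygote ratio, 1/g, leaves a/b, the extra fold reduction in homozygotes. Assuming g is 2 understates this whenever g is larger.

Is that sure to identify silencing by pairing? A value well above 1 does show greater fold loss of pigment in homozygotes. However, if pigment rises nonlinearly with expression, repression unrelated to pairing could produce it too. Use the measured g, and present a/b as evidence of pairing-sensitive silencing alongside the four readings.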